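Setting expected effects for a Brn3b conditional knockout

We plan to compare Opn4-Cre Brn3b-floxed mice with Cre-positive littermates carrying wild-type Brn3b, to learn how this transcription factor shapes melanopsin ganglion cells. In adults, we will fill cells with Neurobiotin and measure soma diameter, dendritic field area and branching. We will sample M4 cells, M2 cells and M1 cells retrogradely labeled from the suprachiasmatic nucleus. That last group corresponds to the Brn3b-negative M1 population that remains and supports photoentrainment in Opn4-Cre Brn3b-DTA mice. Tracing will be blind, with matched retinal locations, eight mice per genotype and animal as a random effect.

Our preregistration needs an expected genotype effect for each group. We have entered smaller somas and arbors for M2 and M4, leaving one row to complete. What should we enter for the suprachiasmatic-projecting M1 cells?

The M1 cells left in a Brn3b-DTA mouse need not be the same set that a suprachiasmatic injection labels in your animals. Preserved photoentrainment shows that the spared cells are sufficient for that job. It does not show that the ablated cells never projected there. Your tracer can enter any axon terminating in the nucleus, so I would expect it to label some Brn3b-expressing M1 cells alongside the negative ones. That weakens the obvious prediction of no effect.

The negative label is itself uncertain. Escaping the toxin means that a cell never made a lethal amount after Cre became active. This argues against strong, sustained Brn3b expression, but is less decisive about weak or brief expression. Likewise, a cell that stains negative in an adult control may have used Brn3b while its dendrites were growing. Opn4-Cre acts during development, so deletion could leave a lasting mark on that cell.

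The knockout could also change which cells you end up filling. If losing Brn3b kills some cells or redirects their axons, the labeled population could differ in average size without any individual cell shrinking. Former M2 cells that became M1-like might even pull the average upward. I regard this as a limit on interpretation, though too speculative to set the predicted direction.

Retinal position, Cre dosage effects and tracing bias are much less worrying, given matched locations, Cre-positive littermates and blinding. Your random effect handles the clustering of cells within mice.

If Brn3b promotes growth, as your M2 and M4 rows assume, then labeled M1 cells that normally express it should shrink somewhat, while those that never do should dilute the effect. I am fairly confident that this group is unsafe as a negative control, and only moderately confident of the direction. Eight mice per genotype may not resolve a small difference.

I would enter: "Modestly smaller somas and smaller, less branched arbors, with a weaker effect than in M2 and M4, because suprachiasmatic projection does not exclude current or developmental Brn3b expression."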